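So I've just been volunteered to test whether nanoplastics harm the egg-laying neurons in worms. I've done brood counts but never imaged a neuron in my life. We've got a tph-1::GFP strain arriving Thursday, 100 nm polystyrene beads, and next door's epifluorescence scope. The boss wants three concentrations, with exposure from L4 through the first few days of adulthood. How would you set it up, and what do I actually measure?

Measure egg laying and damage to the two HSNs, the egg-laying neurons just behind the vulva.

1. Wash or dialyse the beads, since preservatives can be toxic.
2. Expose L4s at 20 °C to 0, 1, 10 and 100 µg/ml in the bacterial food. Transfer daily, without FUdR. If larvae hatch internally, which may distort HSNs, repeat with FUdR in all imaging groups.
3. On adult days 1 and 3, mount 25 worms per dose in 10 mM levamisole on 3% agarose. Image small batches within 15 minutes at 40x with fixed exposure. Learn the normal shapes on untreated worms first.
4. Score blind for missing cells, beading and breaks. Dimness alone isn't death, so confirm loss with DIC optics. Separately, count axons with extra turns or hooks between soma and vulva. This is unvalidated for nanoplastics, so check that it tracks laying.
5. In separate, fertile worms, count retained eggs and eggs laid in two hours. If laying drops, try 5 mg/ml serotonin. A normal response implicates neurons rather than muscle.

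Run three independent replicates.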